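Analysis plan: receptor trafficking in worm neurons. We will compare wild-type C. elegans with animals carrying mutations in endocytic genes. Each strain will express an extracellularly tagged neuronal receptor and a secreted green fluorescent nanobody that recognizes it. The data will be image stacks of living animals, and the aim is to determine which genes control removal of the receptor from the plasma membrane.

Interpretation. Green will be scored as present or past surface exposure. Brightening will not be required to call a candidate uptake defect, since AP-2 loss lowers this signal for DMA-1 in PVD neurons. For other receptors, dimming is a possibility to check.

Mechanism. The favored explanation is that nanobody travels inward with receptor, creating a pool that dominates the fluorescence. Overlap of directly tagged DMA-1 with late endosomes fits this account without proving it. Lifelong AP-2 loss might instead reduce expression, surface delivery or nanobody supply. This uncertainty requires extra controls, but neither account justifies assuming that brightness measures surface abundance.

Measurements. We will add a cytoplasmic red tag at the endogenous locus and RAB-7 in a third color. All strains, including controls without the extracellular tag, will be imaged identically. Punctate, diffuse and RAB-7-associated green will be reported separately, alongside red signal, cell-body retention and nanobody secretion.

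Decision rule. Selective loss of endosomal green will count as support for reduced uptake only if production, delivery and supply appear preserved. Claims about current surface abundance will require a surface-restricted assay.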